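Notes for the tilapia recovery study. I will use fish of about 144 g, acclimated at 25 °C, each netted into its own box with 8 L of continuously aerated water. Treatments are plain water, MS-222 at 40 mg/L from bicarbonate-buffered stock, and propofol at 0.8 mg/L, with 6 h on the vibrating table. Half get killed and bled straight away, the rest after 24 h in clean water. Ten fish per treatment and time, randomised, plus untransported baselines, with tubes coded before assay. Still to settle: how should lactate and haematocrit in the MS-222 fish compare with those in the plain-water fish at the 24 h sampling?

Let's start with what could run out or build up in each box. At a rough 200 to 300 mg of oxygen per kilogram per hour, our 144 g fish uses 30 to 45 mg hourly. Eight litres hold about 65 mg, so we depend on aeration, but ordinary bubbling covers that demand. Ammonia might reach roughly 1 to 3 mg/L as nitrogen, with about 2% un-ionised at pH 7.5, which tilapia tolerate well for six hours. We also have 320 mg of MS-222 per box, far more than the fish should absorb, so sedation should persist.

Could that long contact injure the gills? To change our answer, the damage would have to limit oxygen uptake or disturb water balance in a resting fish a full day later. We are using a buffered, sedative concentration in a hardy species with considerable respiratory reserve. Mild irritation is possible, but damage on that scale is unlikely.

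Next we set the recovery rates against our 24 hours. Most MS-222 leaves the blood within minutes to hours. Splenic release of red cells and adrenergic cell swelling reverse over hours, and a moderate lactate load usually clears in roughly 4 to 12 hours. Even with a slowish half-time of four hours, we would keep under 2% of the original excess. Capture at sampling acts faster and can raise both measures within minutes, but with equally quick netting, killing and bleeding, it should add a similar amount to both groups.

We should therefore expect lactate and haematocrit in the MS-222 fish to be about the same as in the plain-water fish at 24 hours, with both near the untransported baseline. Any treatment difference is more likely to appear immediately after transport, so agreement the next day would indicate recovery without telling us whether sedation helped during the journey.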